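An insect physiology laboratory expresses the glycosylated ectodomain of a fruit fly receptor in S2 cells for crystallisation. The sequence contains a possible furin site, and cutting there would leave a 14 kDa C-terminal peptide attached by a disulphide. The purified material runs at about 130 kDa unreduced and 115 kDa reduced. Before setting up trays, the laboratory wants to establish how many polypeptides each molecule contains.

Begin with what holds the molecule together. If the site is uncut, peptide bonds connect the terminal segment to the rest, and DTT cannot remove it. If the site is cut, complete reduction frees it.

Now write the loss as ΔM = M(unreduced) − M(reduced main species). For one chain, ΔM is practically zero, because reduction adds only about 2 Da per disulphide. For two chains, ΔM is 14 kDa plus any glycans on that segment.

It is tempting to substitute 130 − 115, but those figures describe mobility, which reduction can alter without removing anything. Soluble truncated human α2δ-1 from HEK293 cells runs about 20 kDa lower after reduction, closely imitating release of its δ chain, even when mostly uncleaved. A shift of the right size and direction is therefore insufficient. You need the location of the C-terminus and the true ΔM.

1. Obtain an antibody to the terminal segment, or make a C-terminally tagged version. An N-terminal tag would follow the large band in both cases.
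2. Blot reduced and unreduced protein from a gel that retains small peptides. Signal remaining at 115 kDa indicates uncleaved protein, while its transfer to a small band indicates cleavage. A weak small band beneath a strong large one suggests minor cleavage.
3. Split the crystallisation stock and give one portion 10 mM DTT overnight at 4 °C. Desalt both portions and acquire linear-mode MALDI-TOF spectra in sinapinic acid.
4. Calculate ΔM from those spectra. Do not substitute the sequence mass for either value, because it omits glycans.
5. Check that blot and ΔM agree. A buried disulphide may survive mild reduction and hold cut chains together, so resolve any conflict by repeating with denaturant.

This identifies the dominant form without giving a precise percentage. The behaviour of α2δ-1 does not predict which form a fly receptor takes, so record its processing as undetermined until tested.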